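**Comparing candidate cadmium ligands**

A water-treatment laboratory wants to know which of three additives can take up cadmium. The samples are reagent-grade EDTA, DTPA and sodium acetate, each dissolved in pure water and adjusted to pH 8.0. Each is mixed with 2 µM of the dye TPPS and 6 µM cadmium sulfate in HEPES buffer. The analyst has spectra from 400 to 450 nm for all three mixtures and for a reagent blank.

These spectra can be interpreted directly. The cadmium complex of TPPS absorbs at 432 nm, and a ligand that removes the metal leaves free dye absorbing at 414 nm.

That reading becomes unreliable when a sample contains protein. Proteins can bind the free dye and move its band to longer wavelengths, concealing its release, and 0.1% SDS is then included to suppress the interaction. The three additives, however, are small molecules dissolved in pure water. No protein is present to capture the dye, and detergent should be unnecessary.

Overlay each spectrum on the blank, allowing for any dilution. Score an additive as positive if absorbance has increased at 414 nm and decreased at 432 nm. EDTA doubles as the check that the reagent responds. Report an unchanged spectrum as no detectable competition at that concentration and incubation time. The wording matters because a weak ligand may fail to compete with the dye, and a small amount of a strong one may take up only the surplus cadmium. The comparison is qualitative and supplies no binding constants.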